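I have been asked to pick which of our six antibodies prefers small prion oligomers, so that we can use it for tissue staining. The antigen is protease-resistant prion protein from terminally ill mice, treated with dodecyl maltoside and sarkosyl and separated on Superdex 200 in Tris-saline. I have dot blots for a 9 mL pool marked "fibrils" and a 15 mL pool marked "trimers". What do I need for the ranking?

First I must sediment both pools and the load through sucrose beside size standards. Those "trimers" are probably multimers of hundreds of kilodaltons to megadaltons, which apparently cling to the resin until the sample's micelles free them near BSA. Light scattering could simply weigh those micelles. Small oligomers can predominate in early infection or after in vitro amplification, but ours is terminal brain. Other labs' findings are mixed, so I need to see whether our pool stays near the gradient's top. Meanwhile, I will label pools by volume and claim no oligomer preference.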